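Twenty minutes in a crosslinker called MBS, with more during fixation, can decide whether a leaf cell seems to contain the actin-organising complex ARP2/3. Without it, the detergent that admits antibodies can carry the complex away, probably because ordinary fixative hasn't tied it down.

People staining schistosome larvae admit antibodies with a protease instead. Their tubulin stain then often shows beautiful cilia and no nerves, whose antibody targets have probably been eaten away. Both groups risk removing something in the act of looking for it.

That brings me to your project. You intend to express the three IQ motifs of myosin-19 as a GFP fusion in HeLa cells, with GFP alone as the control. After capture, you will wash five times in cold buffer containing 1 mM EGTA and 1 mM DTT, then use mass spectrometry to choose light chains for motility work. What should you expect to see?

Your inventory also follows a treatment that can remove the things being counted, beginning with the least secure. I expect a clear regulatory light chain signal, as persuasive as those cilia, and no calmodulin enrichment. Like ARP2/3, calmodulin probably leaves with the washes, and you could end up building a motor without it.

Please read that result as naming the tightest binder only. Calmodulin seems to occupy two of the three motifs in the working motor, even in EGTA. Your remedy differs from the microscopists': process half the lysate in 1 mM calcium, which recovers calmodulin with this myosin. Then return to EGTA for gliding, and titrate 0–10 µM calmodulin and the regulatory chain, each alone and both together. Calmodulin should roughly triple the speed, while surplus regulatory chain should pull it back down. If so, coexpress both, but add only calmodulin during purification and assays.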